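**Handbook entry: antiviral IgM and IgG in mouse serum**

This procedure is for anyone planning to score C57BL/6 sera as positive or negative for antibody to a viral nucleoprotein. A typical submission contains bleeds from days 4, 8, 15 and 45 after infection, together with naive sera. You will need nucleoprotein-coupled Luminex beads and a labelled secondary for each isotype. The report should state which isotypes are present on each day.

1. **Heat an aliquot of every serum once at 56°C for 30 minutes.** This inactivates complement. Without it, signals at 1:20 are roughly two- to tenfold lower, and weak early or late IgM is scored negative. Strong sera stay positive, so a good positive control cannot exclude the loss.
2. **Dilute to 1:20 for the assay.** Do not substitute a higher dilution for step 1. It recovers abundant IgG, but leaves weak IgM undetectable and lowers early IgG further.
3. **Put naive sera through steps 1 and 2, and derive separate IgM and IgG cutoffs from them.** Heating raises the cutoffs, so values from unheated negatives risk false positives.
4. **Check your own assay when setting up, since results differ between labs.** Load one plate with naive sera and day 4 and day 45 bleeds, each heated at 1:20 and unheated at your usual dilution. Clearer separation from matching negatives after heating means the usual preparation is losing sensitivity.
5. **Issue the report from the heated samples,** scoring each isotype against its own heated cutoff.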